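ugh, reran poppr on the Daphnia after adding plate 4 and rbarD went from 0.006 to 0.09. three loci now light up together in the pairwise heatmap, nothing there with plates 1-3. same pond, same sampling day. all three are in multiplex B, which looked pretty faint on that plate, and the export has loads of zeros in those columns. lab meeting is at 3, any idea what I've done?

Most likely multiplex B partly failed on plate 4. The same animals then share zeros or false homozygotes at all three loci, which looks like linkage, especially if the zeros were imported as a real allele.

Check alleles(x) for an allele called 0. If it's there, recode those genotypes as NA, including half calls like 152/0, and reimport. Then run info_table(x, plot = TRUE) with plate as the population to see where the gaps fall.

Shared gaps can distort rbarD even when coded properly, so rerun ia() with sample = 999 and pair.ia() on missingno(x, type = "geno", cutoff = 0). Also run all four plates without multiplex B. If both fall to about 0.006, you have your answer. If only dropping B works, suspect allele dropout in the surviving calls. If neither does, look for repeated genotypes on plate 4 and clone correct.

At 3, show plates 1 to 3 beside the filtered result and call it a probable amplification failure. Afterwards, redo B on plate 4 with fresh mix and a few good samples from an earlier plate.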